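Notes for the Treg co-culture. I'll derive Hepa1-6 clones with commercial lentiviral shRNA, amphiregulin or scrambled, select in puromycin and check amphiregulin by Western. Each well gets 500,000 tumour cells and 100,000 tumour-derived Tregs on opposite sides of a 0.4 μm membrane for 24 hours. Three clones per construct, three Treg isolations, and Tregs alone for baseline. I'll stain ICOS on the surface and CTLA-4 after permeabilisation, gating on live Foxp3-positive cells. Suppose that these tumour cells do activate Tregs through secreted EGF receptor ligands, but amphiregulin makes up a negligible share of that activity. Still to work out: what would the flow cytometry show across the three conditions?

Let's trace the signal from the tumour cell to the cytometer. EGF receptor ligands start as membrane proteins and are shed into the medium. Some stay on the cell, some stick to matrix, and some are taken up by the tumour cells' own receptors. The rest pass easily through 0.4 μm pores. We lose contact-dependent signals, but our premise is that secreted ligands do the activating, and half a million cells have 24 hours to supply them.

Could knockdown change that supply indirectly? If amphiregulin supported tumour growth or the release of other ligands, we might see less activation without it acting on Tregs itself. However, we plate equal numbers for only a day, and the other ligands remain to drive the same receptor, so a substantial loss is unlikely. Scrambled clones share the transduction and selection, and three clones per construct help expose an odd one.

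Next, the signal becomes ICOS and CTLA-4 protein. ICOS is accessible on the surface. Most CTLA-4 sits in intracellular vesicles, so staining after permeabilisation captures the pool that surface staining would leave behind. Tumour cells stay across the membrane, and our gate removes dead cells and non-Tregs. Could tumour-derived Tregs already be too activated to respond? They will start high, which may compress the difference, but continued stimulation can also show up as maintained expression while Tregs alone decline. Fluorescence intensity will therefore tell us more than percent positive.

We should see higher ICOS and CTLA-4 in both co-cultures than in Tregs alone, with amphiregulin knockdown and scrambled essentially indistinguishable, apart from clone scatter, even with a convincing knockdown on the Western. The remaining ligands supply virtually all the activity. That pattern would show that the activation doesn't need normal amphiregulin levels, while leaving EGF receptor signalling fully in play.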